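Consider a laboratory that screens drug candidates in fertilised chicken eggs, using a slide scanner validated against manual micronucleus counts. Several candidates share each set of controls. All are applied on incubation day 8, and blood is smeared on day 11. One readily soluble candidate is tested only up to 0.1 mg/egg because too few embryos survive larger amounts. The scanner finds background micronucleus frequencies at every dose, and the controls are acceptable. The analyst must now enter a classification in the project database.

The entry should remain open. Some genotoxins, including benzo[a]pyrene, kill day-8 embryos at doses below those needed to raise micronucleus counts. Scanning more cells cannot make up for an inadequate dose. Whenever strong toxicity below 1 mg/egg accompanies unchanged counts, the compound should be retested with a single application on day 9.

The decisive step is to find the dose limit afresh. Embryos one day older may tolerate about twice to ten times as much, and reusing the original doses forfeits that benefit. Extend day-9 range-finding past ten times the earlier limit, here past 1 mg/egg, as solubility allows. The top dose must leave at least 40% of embryos viable and cannot exceed 100 mg/egg.

For the main experiment, apply at least three dose levels, up to the new limit, onto the inner shell membrane. Include solvent and positive controls, and assign up to 18 eggs to toxic levels. Collect blood on day 11 as before, and score 1,000 erythrocytes from each of six viable eggs per group.

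Calculate √x + √(x+1) for each count x before averaging. Compare with historical data scored and transformed in the same way. A valid run has a solvent mean no higher than its historical mean plus two standard deviations, and a positive control no lower than its historical mean minus two. Flag a treated mean above the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test with P < 0.05. A positive call also requires an increase beyond the historical range that is dose-dependent or reproducible.

Repeated application on days 8, 9 and 10 is no substitute, since its larger cumulative dose has not been shown to improve detection. Support for day 9 itself rests on few compounds, and the greater tolerance is unexplained. Day 8 therefore stays the screening default, and the new range-finding shows whether a particular candidate gains any room.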